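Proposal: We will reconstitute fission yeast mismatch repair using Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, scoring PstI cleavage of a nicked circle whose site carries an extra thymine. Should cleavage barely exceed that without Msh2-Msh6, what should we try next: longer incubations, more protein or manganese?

Review: Each option would be judged by one band pattern, and optimizing a signal rewards everything that produces it. A Raman band taken for amorphous drug can likewise belong to an unfamiliar crystal.

You might optimize breakage and report it as repair. PstI nicks the unrepaired site's insertion-free strand, and with budding yeast proteins, a nearby Mlh1-Pms1 nick opposite completes the cut. I suspect yours could too.

First omit polymerase alone, keeping all the nicking machinery, and optimize the excess over that value. Don't subtract the tube without Msh2-Msh6, where strand displacement by polymerase δ may rise and overstate background. Test mispair dependence with your equivalent of budding yeast's binding-defective Msh2-Msh6(F337A).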